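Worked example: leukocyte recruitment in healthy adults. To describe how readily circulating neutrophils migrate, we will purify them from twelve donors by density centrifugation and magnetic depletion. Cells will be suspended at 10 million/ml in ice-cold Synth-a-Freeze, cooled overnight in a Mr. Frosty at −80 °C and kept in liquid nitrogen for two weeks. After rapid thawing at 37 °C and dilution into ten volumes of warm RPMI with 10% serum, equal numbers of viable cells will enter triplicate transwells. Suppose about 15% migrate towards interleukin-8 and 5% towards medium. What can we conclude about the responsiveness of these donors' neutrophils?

If this experiment misdescribed the donors despite acceptable viability counts and a low medium control, the step to suspect would be freezing, because every well shares it. Mature neutrophils tolerate conventional cryopreservation very poorly, even with methods that suit lymphocytes. Freezing and thawing damage their membranes and granules, and lysed cells release proteases and DNA that injure and clump the survivors.

Equalising viable cell numbers does not correct this. A neutrophil can exclude dye just after thawing yet have impaired polarisation and chemotaxis, or die during the assay. The survivors are also a selected fraction. Medium wells measure background passage of the same damaged cells, so they cannot reveal the lost function. The effect is probably large: fresh neutrophils often give migration of roughly 50% or more towards interleukin-8, depending on conditions.

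The 15% versus 5% result shows only that some thawed cells retain a response to interleukin-8. It probably understates the donors' circulating neutrophil responsiveness substantially, and differences between donors could reflect freezing tolerance. The assay should use freshly isolated, unfrozen cells within a few hours of collection, with donors scheduled across days. A paired fresh and frozen sample would show the size of the storage loss.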